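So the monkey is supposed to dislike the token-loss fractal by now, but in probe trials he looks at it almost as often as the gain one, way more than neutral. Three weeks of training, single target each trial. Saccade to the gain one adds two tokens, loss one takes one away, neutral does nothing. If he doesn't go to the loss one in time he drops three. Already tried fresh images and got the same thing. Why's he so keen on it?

He's keen on it because looking at it pays. Going to the loss fractal costs one token and missing it costs three, so that saccade is worth two tokens, exactly what the gain saccade is worth. Going to neutral earns nothing. You've trained active avoidance, and fresh images gave the same result because the payoffs stayed the same.

He may well dislike it too. Cues for bad outcomes can attract gaze just because they matter, so looking is an ambiguous measure of preference. A less likely possibility is that he barely registers losing tokens.

I'd work through it in this order.

1. Run a session with two-target choices, sides counterbalanced, where he gets the outcome he picks and no penalty for the other. Use familiar images and watch the trend. If he takes neutral over loss, he knows its value and your probes reflect priority. If he starts with loss and shifts away, it's probably the trained habit. If he never shifts, check the tokens as in step 4.

2. Remove the special miss penalty. Treat misses identically for all three fractals, with a short timeout and a repeat of the same trial, so he can't escape the loss by refusing. Use new images, because three weeks of training can leave a lasting gaze bias.

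3. Keep him willing to work. Expect slower saccades and more aborts on loss trials, which are good signs that he dislikes them. Hold those trials to about a quarter of the total, and keep his overall juice rate near its current level.

4. Make sure losses are real to him. He needs tokens in the bank when they happen, and the removal should be obvious and should delay his next payout.

If he balks at the repeats, go Pavlovian, presenting the fractal and delivering its outcome wherever he looks. If he then rejects it in choices but still looks at it in probes, you have good evidence of attention to an aversive cue.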